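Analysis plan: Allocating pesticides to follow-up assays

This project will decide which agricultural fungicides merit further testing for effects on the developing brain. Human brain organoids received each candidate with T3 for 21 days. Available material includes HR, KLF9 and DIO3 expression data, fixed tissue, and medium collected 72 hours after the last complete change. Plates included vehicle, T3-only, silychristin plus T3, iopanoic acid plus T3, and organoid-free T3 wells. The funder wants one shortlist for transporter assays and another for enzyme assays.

Expression will not determine either shortlist. Chronic MCT8 inhibition with silychristin can elevate T3-responsive transcripts just as deiodinase inhibition does, so sorting by direction could send transport inhibitors to the wrong assay.

The primary endpoint will be T3 depletion, defined as 1 − (T3 with organoids / T3 without organoids). Runs will qualify only if the reference inhibitors clearly reduce it. Candidates will advance when depletion falls below a line-specific cutoff established in pilot batches, provided that smaller size or increased apoptosis does not explain the fall.

For advancing candidates, we will quantify 3,3′-T2 and 3′-T1 by LC-MS/MS and derive T2 / (T2 + T1). Those remaining near the T3-only value will go to transporter assays. Those approaching the high share expected with iopanoic acid will go to deiodinase assays, and ambiguous candidates will enter both. We will also report summed metabolites relative to T3 lost.

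Assignments will be provisional, because these signatures rest on one high-dose compound per mechanism. We will verify that our references separate before classifying any fungicide.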